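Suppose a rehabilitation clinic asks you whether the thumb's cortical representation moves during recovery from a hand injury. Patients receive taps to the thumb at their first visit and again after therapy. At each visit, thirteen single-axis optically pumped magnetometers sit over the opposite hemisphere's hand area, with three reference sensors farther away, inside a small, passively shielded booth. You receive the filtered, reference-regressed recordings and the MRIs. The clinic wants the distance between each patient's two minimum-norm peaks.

Leftover interference can move those peaks and imitate reorganisation. So first try homogeneous field correction. Stack the n sensors' unit orientations into N, multiply both data and lead field by I − N pinv(N), and invert at rank n − 3. You may lose half your amplitude, but noise can fall further. The benefit is not established for every system, so compare |peak mean − baseline mean| / baseline standard deviation with and without correction, at sensors and sources. If it improves across patients and the peaks are plausible, correct both visits. Then measure your distances.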